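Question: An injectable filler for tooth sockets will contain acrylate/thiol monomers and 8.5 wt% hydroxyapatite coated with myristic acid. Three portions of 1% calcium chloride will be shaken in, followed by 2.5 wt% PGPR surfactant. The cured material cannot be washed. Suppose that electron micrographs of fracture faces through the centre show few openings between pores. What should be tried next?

Model answer: A skin formed against the mould often hides open pores, but these images show the interior. The relevant feature is sequential loading of one interface with two agents. When the first builds a barrier, a weak response to the second may reflect poor access even though the amount is adequate.

Here the mineral shells probably admit too little PGPR. Concluding that more is essential would shrink the pores and cost some cell viability in a filler that cannot be extracted.

Keep the dose and move it forward one step. After the second water portion, add PGPR diluted with an equal mass of thiol, counted in the formulation, then shake in the third. Adding it at the very start can stop a stable emulsion forming, and replacing shaking with centrifugal mixing may also fail. The evidence is qualitative and mixed across laboratories, so image the new foam beside the original. It should show more windows if timing is responsible.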